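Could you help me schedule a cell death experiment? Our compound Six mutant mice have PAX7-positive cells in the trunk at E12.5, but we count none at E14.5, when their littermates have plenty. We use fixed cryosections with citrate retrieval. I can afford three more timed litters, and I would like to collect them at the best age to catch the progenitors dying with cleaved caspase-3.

Most people would collect at E13.5, but that window may only mark PAX7 fading. Mutant cells can make too little for a stain that works in littermates. Before mating anything, restain spare E14.5 mutant back muscle, adding acetone at −20°C for 10 minutes and 10 minutes of air-drying before blocking. Support for this step is limited, so compare citrate, acetone and both, with no-primary controls. Redo your time course in both genotypes using whatever works best in mutants. If cells appear, schedule your litters around their actual decline.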